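Dear colleague,

After a night in darkness, an isolated leaf cell can hold a tagged membrane protein adrift inside its chloroplasts, short of the membranes where it belongs. It probably needs light's proton gradient to finish the trip. I remember it because it shows that making and addressing a protein doesn't ensure its arrival. Now to your plan.

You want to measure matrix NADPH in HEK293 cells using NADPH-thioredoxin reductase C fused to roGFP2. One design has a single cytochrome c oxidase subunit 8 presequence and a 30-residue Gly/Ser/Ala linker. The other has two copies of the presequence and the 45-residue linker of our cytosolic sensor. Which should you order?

Your sensor also has a trip to finish, across two mitochondrial membranes. If it stalls, you'll be measuring the cytosol under a mitochondrial label. Unlike the leaf protein, it is helped by redesign.

Choose the first. With the ordinary presequence, the 45-residue form stays cytosolic, while the 30-residue form reaches mitochondria and detects NADPH equally well. We don't know why, and doubling the presequence is an untested rescue, as is changing the linker's composition. Make a 45-residue comparison with a single presequence, image both beside a mitochondrial marker, and confirm the shorter one's localization before collecting ratios.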